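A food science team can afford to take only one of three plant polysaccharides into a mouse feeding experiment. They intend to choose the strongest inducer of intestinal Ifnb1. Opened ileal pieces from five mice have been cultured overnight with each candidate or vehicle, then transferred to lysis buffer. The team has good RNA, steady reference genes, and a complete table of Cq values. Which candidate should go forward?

The ranking depends on which cells reached the tube. Overnight, villi break away into the medium, dividing each explant into two compartments.

Let shed villi hold a share w of baseline Ifnb1 transcripts and respond F-fold, while the wall holds 1 − w and responds G-fold. The transferred piece reports only G, which can be 1 however large F is. The existing table therefore cannot settle the choice.

Combining everything gives about wF + (1 − w)G, or 1 + w(F − 1) for an unresponsive wall. With a hypothetical w of 0.05, a sevenfold induction reads as 1.3-fold. Measuring F requires the villi alone.

Repeat the cultures, matching pieces within each mouse for Peyer's patches, whose presence can increase F. Pellet the medium plus tissue and well rinses at roughly 500 × g for five minutes at 4 °C. These settings are unvalidated, so confirm villus recovery by microscopy. Extract pellet and wall separately. With ΔCq = Cq(Ifnb1) − Cq(reference), compute 2^−(treated ΔCq − vehicle ΔCq) per mouse, and compare candidates within each fraction and patch category before choosing.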